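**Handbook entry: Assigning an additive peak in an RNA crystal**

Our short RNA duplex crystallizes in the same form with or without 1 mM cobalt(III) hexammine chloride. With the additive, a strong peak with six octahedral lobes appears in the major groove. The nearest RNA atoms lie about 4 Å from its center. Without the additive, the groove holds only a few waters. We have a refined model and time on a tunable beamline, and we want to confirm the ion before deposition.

Confirm cobalt at its own edge and model the added complex as usual.

Dependence on an added salt can mislead when a weakly binding metal, such as Mn²⁺, sits directly on histidines and carboxylates. Stray zinc generally binds those ligands more tightly and can share or dominate the site, so such sites also need data at the zinc edge. Here the nearest RNA atoms are about 4 Å away, twice the length of a direct metal bond. The RNA is holding a complete complex through hydrogen bonds. Cobalt(III) exchanges its ammines extremely slowly, and the site offers trace zinc no direct ligands that would give it an advantage.

1. **Scan the cobalt edge near 7.71 keV.** Its exact position depends on the oxidation state and the beamline calibration.
2. **Collect anomalous data on one crystal at about 7.65 and 7.78 keV.** Using one crystal avoids differences in occupancy. Keep the dose low, because X-rays can reduce cobalt(III).
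3. **Calculate anomalous difference maps with the same phases and resolution.** Otherwise, processing choices could change the peak heights.
4. **Compare the site with well-ordered phosphorus peaks in each map.** Phosphorus scattering barely changes over this interval, whereas heights in σ depend on each dataset's noise. A large relative rise above the edge places cobalt at the site.
5. **Build cobalt hexammine with standard restraints and refine one occupancy for the whole group.** The complex binds as a unit. Treat the value as approximate, because it is correlated with the B-factors.
6. **Inspect the contacts and residual density.** The ammines should make sensible hydrogen bonds to the RNA and leave no large difference peaks.

If these checks agree, deposit the ion as cobalt hexammine. This site needs no measurements at other edges.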